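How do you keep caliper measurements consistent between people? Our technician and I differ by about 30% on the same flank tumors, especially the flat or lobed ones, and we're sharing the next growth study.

The surest fix is to have one person measure each mouse for the whole study. If you share the work, split it by cage, with each of you taking equal numbers from every treatment group. Avoid alternating days, which turns your 30% difference into apparent growth or regression.

If that 30% is in volume, it's only about 9% per dimension, or under a millimeter on an 8 mm tumor, so a shared method should close much of the gap:

- Clip the fur and use the same restraint, since stretching the skin changes a flat tumor's outline.
- Find the edges by touch, then close the jaws until they just meet the skin without denting it. Pressure is a common source of disagreement.
- Take the longest axis and the greatest width perpendicular to it. Use length times width squared, divided by two, remembering that width errors count twice.
- Measure touching lobes as one outline, and sketch awkward tumors so you both use the same axes.
- Share one zeroed digital caliper, and keep the treatment group and previous reading out of sight.

Before the study, each measure ten to fifteen tumors twice, independently and in shuffled order, including some ugly ones. Compare the raw lengths and widths. A steady offset suggests pressure or edge definition, while scatter suggests restraint or axis choice. Practice together on the worst cases, then repeat blind, aiming for volumes within about 10 to 15%.

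Flat tumors will still be overestimated because the formula assumes that height equals width. If they're common, consider length times width times height times 0.52 for the whole study, although height is hard to measure reproducibly. Ultrasound is better when you need to detect a small effect in irregular tumors, and final tumor weights give you a cheap independent check.

Record initials with every measurement, and both measure the same mice just before any holiday handover so you know the offset.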